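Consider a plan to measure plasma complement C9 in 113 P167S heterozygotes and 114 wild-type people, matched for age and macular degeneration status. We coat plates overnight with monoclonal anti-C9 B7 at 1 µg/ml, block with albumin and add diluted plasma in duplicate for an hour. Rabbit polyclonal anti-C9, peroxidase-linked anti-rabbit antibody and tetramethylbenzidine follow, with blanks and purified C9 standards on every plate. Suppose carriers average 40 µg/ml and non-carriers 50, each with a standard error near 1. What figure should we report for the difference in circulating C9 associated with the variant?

The subtraction gives 10 µg/ml with a standard error of about 1.4, so I want to know whether a variant C9 molecule gets counted as readily as a normal one.

I picture it circulating as a monomer, then sitting in a collection tube, being frozen and thawed, and finally being diluted into a well. P167S can make C9 more prone to polymerise, so it might change form along the way. However, it spends those waits dilute, surrounded by inhibitors such as clusterin and vitronectin, and, in EDTA plasma, with complement activation blocked. To explain the gap, about 10 µg/ml would have to disappear after collection in carriers alone. Soluble terminal complexes normally hold roughly a microgram per millilitre or less, so that seems unlikely with ordinary handling. Any loss within the body would be a real reduction in circulating C9.

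Next the molecule has an hour to bind B7, and must stay bound through the washes. Could the substitution weaken that grip? If half of a carrier's C9 is variant, it would have to give about 40% less signal to create the whole difference. An altered epitope could do that, and wild-type standards would not expose it. But an antibody contacts only around 20 of C9's more than 500 residues, and I have no particular reason to place residue 167 among them or to expect widespread refolding. Polyclonal detection should barely notice the change. Reduced secretion or faster clearance of a missense protein seems the likelier explanation, although comparing purified variant and wild-type curves would confirm equal recognition.

I would report that carriers have about 10 µg/ml, or 20%, less plasma C9 by this ELISA, with a 95% confidence interval of roughly 7 to 13 µg/ml.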